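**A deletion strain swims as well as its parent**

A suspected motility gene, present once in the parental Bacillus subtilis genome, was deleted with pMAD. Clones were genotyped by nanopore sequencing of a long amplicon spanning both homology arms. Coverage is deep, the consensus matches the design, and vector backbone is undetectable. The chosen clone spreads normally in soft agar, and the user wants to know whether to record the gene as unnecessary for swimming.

**Possible cause:** The gene may be dispensable, but the clone may also have acquired a copy at another locus during construction. Amplicon sequencing reads only what the flanking primers captured, so no depth will reveal that copy. Backbone tests can miss it too. Such copies have been noted only briefly, and their frequency and expression are unestablished.

**Test:** Amplify genomic DNA from several independent, purified clones with a primer pair contained in the deleted region. Keep both primers clear of the arms, leftover coding sequence and regions shared with paralogs. Include the parent, a water blank and an unrelated locus for every extract.

**Action:**

- If the parent or unrelated locus fails, or water gives a band, fix the assay and repeat it.
- If a clone gives the internal product, restreak it and test fresh DNA to address mixture or contamination. Discard it if the product persists.
- If the product is absent with valid controls, that segment is gone. Repeat the swimming assay with these clones.

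**Alternative:** Adequately deep whole-genome sequencing with no reads from the deleted region replaces this PCR.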